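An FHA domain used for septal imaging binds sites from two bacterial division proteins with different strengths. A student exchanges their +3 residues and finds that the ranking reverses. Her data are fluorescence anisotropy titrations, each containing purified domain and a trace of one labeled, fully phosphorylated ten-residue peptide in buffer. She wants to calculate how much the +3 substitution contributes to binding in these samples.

Occupancy depends on affinity and concentration. In cells, contacts elsewhere on a protein and unequal phosphosite availability may obscure motif effects. Here each sample contains one short peptide, so neither applies.

With trace peptide, free domain approximately equals total domain, D. Mass action gives the bound fraction f = D/(Kd + D). If binding leaves brightness unchanged, anisotropy is r = r_free + (r_bound − r_free)f. Fit each curve for Kd, then calculate ΔΔG = RT ln(Kd,edited/Kd,original). Each pair differs only at +3, so this is that substitution's contribution.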